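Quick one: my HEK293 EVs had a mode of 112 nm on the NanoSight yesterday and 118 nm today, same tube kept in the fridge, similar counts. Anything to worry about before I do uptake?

No, there's nothing to worry about, so go ahead with the uptake. A 6 nm shift is about 5%, which is ordinary day-to-day variation on a NanoSight, and the mode is particularly jumpy because it depends on the tallest peak in the histogram. Your steady counts are reassuring too. Meaningful aggregation would usually show up as fewer particles, a higher mean and D90, and a growing tail of large particles.

For the uptake itself, I'd do the following:

1. Mix by gentle pipetting and use today's count for all the doses. If you still have to label the EVs, recount after cleanup, since losses can be substantial.
2. Start around 10,000 particles per cell for 2 to 4 hours in serum-free or EV-depleted medium, with a dose either side if you haven't optimised it.
3. Put a dye-only sample through the same cleanup if you're using PKH or a similar dye, because dye aggregates can look just like EVs in cells.
4. Include a 4 °C incubation to help distinguish surface binding from internalisation.

The tube can stay in the fridge if you'll finish it in the next few days. Otherwise, freeze single-use aliquots at minus 80 °C in low-binding tubes.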